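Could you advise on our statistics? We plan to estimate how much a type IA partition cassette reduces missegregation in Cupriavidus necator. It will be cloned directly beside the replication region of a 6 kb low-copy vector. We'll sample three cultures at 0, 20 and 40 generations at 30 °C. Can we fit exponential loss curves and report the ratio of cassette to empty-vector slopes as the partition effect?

That ratio isolates segregation only if the insert leaves the rest of plasmid maintenance alone. Yours encodes a protein that ranges along DNA well past its docking site. Wherever that happens, nearby transcription may suffer, so a single fitted rate can blend several processes.

Here ParB could invade the replication region and lower copy number. The cassette's curve would be too steep, and you would report weak or absent partition. This probably explains how functional cassettes can fail the test in E. coli. Whether it happens in Cupriavidus needs checking, and two curves can't tell you.

Make it a two-by-two design, with cassette present or absent and plasmid-borne lacIq present or absent. In all four, flank the insertion site with symmetric, high-affinity lac operators, leaving replication and marker genes outside, and use no inducer. Bound LacI is meant to contain ParB, so don't regard the operator-only plasmids as protected.

Verify that the empty vectors are rapidly lost in your host, keep your sampling schedule, and add qPCR for copy number. If the cassette helps only when lacIq is present, suspect masking, and calculate your ratio from the two plasmids carrying both the operators and lacIq.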